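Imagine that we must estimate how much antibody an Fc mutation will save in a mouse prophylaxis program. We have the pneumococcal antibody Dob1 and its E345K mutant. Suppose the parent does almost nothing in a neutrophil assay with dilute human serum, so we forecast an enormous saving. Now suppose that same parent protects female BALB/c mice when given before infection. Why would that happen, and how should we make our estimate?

One species' diluted serum cannot establish inactivity in another species. This parent drives uptake in mouse serum, and that requires something heat-labile, by inference complement. Does that explain the protection? Perhaps, but so could undiluted complement, Fc receptors, or liver and spleen clearance. Your saving can be only about threefold. So keep screening in human serum, but before sizing the study, check both antibodies in recipient-mouse serum, starting at 2.5% with human neutrophils. Then base your rough estimate on mice given the parent at the mutant's dose and at triple that dose.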